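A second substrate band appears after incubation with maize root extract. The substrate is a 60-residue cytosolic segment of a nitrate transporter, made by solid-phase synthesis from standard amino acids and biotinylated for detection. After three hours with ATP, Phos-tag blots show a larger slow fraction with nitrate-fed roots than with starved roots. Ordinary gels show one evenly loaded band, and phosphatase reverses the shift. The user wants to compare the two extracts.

Reading the final shifted fraction as new phosphorylation is standard, but it overcounts when a substrate has already picked up phosphate in an expression host such as E. coli. This segment was chemically synthesized from unphosphorylated building blocks, so it started with none. It needs no phosphatase pretreatment or subsequent repurification. Calculate slow/(slow + fast) for each lane and compare the extracts on the same gel, with the routine controls. If the difference holds across replicates, conclude that extract from nitrate-fed roots has greater net phosphorylating activity toward this segment.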